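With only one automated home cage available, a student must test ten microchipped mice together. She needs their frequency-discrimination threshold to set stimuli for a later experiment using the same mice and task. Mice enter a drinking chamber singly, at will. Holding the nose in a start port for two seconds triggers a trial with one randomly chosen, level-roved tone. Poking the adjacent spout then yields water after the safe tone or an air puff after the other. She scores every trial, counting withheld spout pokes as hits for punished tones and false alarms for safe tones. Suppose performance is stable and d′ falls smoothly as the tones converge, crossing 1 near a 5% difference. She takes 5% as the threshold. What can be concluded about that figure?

My first worry in a home cage would be that withholding doesn't always mean the mouse recognized the punished tone. It might have wandered in without wanting water, and scoring all such visits would dilute d′. Here, though, a trial requires a two-second nose hold, so the mouse has to ask for it. The tone is then chosen randomly, so thirst can't differ systematically between safe and punished trials. Occasional lapses could still lower d′, but they belong to the task she will use again.

Could the tones differ in some other usable way? Speaker output and hearing sensitivity vary with frequency, but roving the level makes loudness unreliable, and the start port puts the head in much the same place for both tones. Cage mates might overhear, but mice enter singly, and one animal's tone says nothing about the next.

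The air puff could make them cautious, especially when the tones are close. That would raise both hits and false alarms, which is the kind of bias d′ is designed to separate from sensitivity. Stable performance argues against ongoing learning, and the smooth decline is what we'd expect if frequency difference controls the response.

Then there are ten mice behind one number. If the trials are pooled, frequent drinkers count for more, and individual thresholds may lie on either side of 5%. That would matter for a claim about each mouse, but she is choosing stimuli for the same group, working in the same way. Likewise, another procedure might reveal finer discrimination, but she doesn't need the limit of their hearing.

So about 5% is a sound working threshold, at d′ = 1, for this group on this task. She can go ahead and use it to set her stimuli.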